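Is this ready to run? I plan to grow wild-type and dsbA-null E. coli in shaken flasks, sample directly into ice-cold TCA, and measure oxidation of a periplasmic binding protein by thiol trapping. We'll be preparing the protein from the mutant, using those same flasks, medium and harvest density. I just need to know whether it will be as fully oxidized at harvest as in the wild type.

Most people would ask about thiols oxidizing during lysis, but your acid quench covers that. The subtler issue is that you delete one route and measure only the outcome, which a backup could sustain. High-dose lidocaine similarly makes nerves release a peptide even without the two ion channels required at lower doses. In aerated E. coli, some proteins gain disulfides without DsbA, probably from air, making the enzyme seem unimportant.

That misleads only someone inferring what normally makes the bond. You are asking how much bond is present under your exact preparation conditions, and a disulfide counts however it formed. Go ahead with the shaken flasks, harvest at your preparation density, and compare label per unit protein between the strains.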